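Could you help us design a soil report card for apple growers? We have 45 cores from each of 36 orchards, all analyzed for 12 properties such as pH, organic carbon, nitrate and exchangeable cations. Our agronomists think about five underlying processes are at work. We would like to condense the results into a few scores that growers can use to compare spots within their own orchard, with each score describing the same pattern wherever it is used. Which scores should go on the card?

The card should carry components whose loadings hold in every orchard, so establish those first. Screening separate orchard PCAs at a congruence of .95 would probably discard good scores. Noise and rotational mixing often push exactly shared components below that line, even with maximal congruence rotation, making a .89 poor grounds for rejection. Ask how much fit you give up by requiring the same loadings everywhere.

1. Standardize each property within orchards and take Q = 5 components.

2. Write orchard i, in cluster k, as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. C contains Q−s universal loading columns and Bₖ contains s cluster columns. Scores are uncorrelated and have unit variance within orchards.

3. Seed C from pooled data and Bₖ from cluster residuals. Take the SVD Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √45·UVᵀ. Obtain a new C by regressing all cores on the common scores, and a new Bₖ by regressing that cluster's cores on its specific scores. Cycle until the fit stabilizes.

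4. Reassign orchards to whichever cluster fits best and refit until membership settles. Retain the best of 25 random partitions and one from the all-specific model. Pick the number of clusters from a scree plot of all-specific fits.

5. Calculate R(s), the proportion of variance explained, for s = 0 through 5. Select the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], judging the two endpoints from the curve. This choice determines how many scores the card gets.

6. Rotate C apart from the Bₖ, name its columns, and put the correspondingly rotated common scores on the card.

Before printing, confirm that those columns persist across starts, adjacent splits, and Q = 4 or 6, since similar local patterns can masquerade as universal. The model also cannot capture correlations between common and specific scores, so ask your agronomists whether they expect strong ones.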